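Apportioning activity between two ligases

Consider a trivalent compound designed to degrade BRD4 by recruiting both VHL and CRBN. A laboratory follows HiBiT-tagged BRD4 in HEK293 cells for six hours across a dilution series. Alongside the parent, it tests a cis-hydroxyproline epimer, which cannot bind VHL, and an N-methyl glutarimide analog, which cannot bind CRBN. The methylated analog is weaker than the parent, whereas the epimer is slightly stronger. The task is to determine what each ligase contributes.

Curves like these arise from two properties acting together: how much compound is available inside the cell, and how efficiently it brings about degradation. Epimerization can alter both. An epimer that accumulates more can drive enough degradation through CRBN to replace a substantial VHL contribution. The analog curves therefore leave the question open.

The decisive measurement holds the chemistry constant. Apply the parent to matched wild-type cells and to knockouts of each ligase, preferably with independent clones, since clonal variation can enlarge a shift. Competition with 20 µM VH298 or pomalidomide is an alternative, provided that it demonstrably blocks a degrader using only the corresponding ligase.

For every concentration, describe the remaining fraction of BRD4 by F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fractional loss and λ the rate constant. Find the plateau of λ against concentration, λmax, discarding high doses at which degradation weakens. When the two knockout values add up to the wild-type value, VHL's share is roughly λmax(CRBN knockout)/λmax(wild type). If deleting VHL alters neither speed nor potency, it offers no detectable benefit in that line.

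Next, examine the epimer itself. In cells lacking VHL, it should superimpose on the parent, and any lead reveals an advantage that also distorts the original comparison. To assess exposure, obtain CRBN tracer-displacement IC50 values in intact and lysed cells at times spanning the degradation readout. With equal binding in lysate, a lower live-to-lysed IC50 ratio indicates greater availability. This effect has been little studied and is inferred from engagement, so each series needs its own measurement.

Finally, verify that BRD4 persists when CRBN knockouts receive the epimer, when VHL knockouts receive the methylated analog, and when any line receives a doubly disabled compound. Growth assays cannot replace these checks, because BRD4 inhibition itself slows proliferation.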